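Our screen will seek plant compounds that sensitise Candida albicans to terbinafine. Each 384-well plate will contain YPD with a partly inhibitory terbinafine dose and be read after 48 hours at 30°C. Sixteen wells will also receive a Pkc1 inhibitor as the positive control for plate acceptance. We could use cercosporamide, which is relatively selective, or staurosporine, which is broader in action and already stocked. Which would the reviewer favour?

This control has to perform in the presence of another active compound. A reagent's selectivity describes which enzymes it inhibits, and leaves open whether it antagonises whatever is dispensed alongside it. Where it does, the expected enhancement can vanish although the biology is sound.

That appears to be cercosporamide's difficulty with terbinafine. It enhances other inhibitors of ergosterol synthesis, but can fail with this one, and protection of hypersensitive mutants has been reported. An inactivating interaction is plausible, though the evidence is limited and the mechanism unsettled. Your positive wells could grow as well as your negative wells. You would then reject good plates, or decide that the assay cannot detect sensitisation through Pkc1.

I favour staurosporine. Its breadth costs little here, since the control need only sensitise reliably. Titrate it alone in your plate format, using a twofold series spanning about 5 to 1,000 ng/mL, and adopt the highest concentration that spares about 90% of growth. Don't simply borrow the 300–500 ng/mL used with fluconazole, as the terbinafine precedent is 37.5 ng/mL. Before committing the library, run a plate with vehicle, each compound alone and the pair, and require the pair to suppress growth clearly more than either component.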